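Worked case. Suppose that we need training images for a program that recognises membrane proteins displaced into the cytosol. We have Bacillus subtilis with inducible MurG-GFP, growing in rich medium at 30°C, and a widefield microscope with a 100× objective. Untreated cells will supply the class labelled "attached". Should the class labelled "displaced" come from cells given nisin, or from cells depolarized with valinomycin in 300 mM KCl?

Either choice labels the images by what a treatment is expected to do. That is risky when a marker's position depends on a structure that the treatment also rearranges. The marker may travel with the structure, so that the picture changes dramatically although nothing has come loose.

Here the marker is MurG, which apparently binds without a membrane potential, and the structures are fluid membrane microdomains. Valinomycin causes these to cluster, probably because MreB draws some of them together. A program trained on such cells would learn to call bright membrane patches "displaced", and would later report detachment where there was none.

Choose nisin. Valinomycin leaves MurG on the membrane, in large foci accompanied by small ones, whereas nisin moves some into the cytosol, probably by severely disrupting the membrane. Titrate it to reduce growth by 50–70% without lysis, treat at an OD600 near 0.3, and image after 10 and 30 minutes, discarding cells that have lost phase density.

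Nisin produces large foci too, as does the other lipid II binder, vancomycin, so these must not define the class. Annotate large foci, small foci and cytosolic fluorescence separately, and require the last for "displaced". Include valinomycin cells, which keep small foci, and vancomycin cells, which lose them, as examples of clustering that the program must learn to reject.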